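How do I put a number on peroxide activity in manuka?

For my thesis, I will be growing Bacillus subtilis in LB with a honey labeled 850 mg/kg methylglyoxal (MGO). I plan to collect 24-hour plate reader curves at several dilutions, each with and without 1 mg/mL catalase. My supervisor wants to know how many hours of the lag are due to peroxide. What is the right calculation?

Best answer: Most people would subtract the lag with catalase from the lag without it, then check that catalase alone does nothing. That could overestimate peroxide here. Your catalase dose usually shortens the lag from reagent MGO too, even in honey-free broth, and the catalase-only well cannot show that. Whether MGO inside honey responds likewise is still an open question.

Add an MGO series at 8.5 mg/L per 1% w/v honey, replicated with and without catalase. Keep untreated, sugar-only and catalase-only wells. Use time to 10% of maximal absorbance, and compare only doses at which growth is delayed but eventually occurs.

Call the hours catalase saves in honey A, and the hours it saves in matching MGO B. If B is within replicate scatter, no subtraction is needed. Otherwise, try a range from A minus B, no lower than zero, up to A. This is an unproven correction that assumes lags add and reagent MGO represents the honey's own. Give your supervisor that range, show B next to it, and label A as the upper estimate.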